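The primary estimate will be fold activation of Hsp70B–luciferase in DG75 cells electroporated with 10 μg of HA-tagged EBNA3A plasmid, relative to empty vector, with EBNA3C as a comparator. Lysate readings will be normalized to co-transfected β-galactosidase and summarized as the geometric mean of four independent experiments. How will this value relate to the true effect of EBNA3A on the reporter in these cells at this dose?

Let's write down what we measure: the fold change in luciferase divided by the fold change in β-galactosidase. Differences in electroporation efficiency and lysate recovery affect both enzymes and largely cancel, and a geometric mean suits the resulting ratios.

Now, we are using tagged protein to stand for EBNA3A. Could the tag make it misfold and so trigger a heat-shock promoter? HA adds about nine residues to a protein of more than nine hundred, much of it probably flexible already. To create the response, it would have to disrupt an important contact or substantially increase aggregation, and nothing here suggests either. If EBNA3C carries the same tag, is similarly expressed and activates little, we also have evidence against an effect of HA itself. Abundant EBNA3A might strain the chaperones regardless of its tag, but that belongs to its true effect at 10 μg.

Next we look at the denominator. If EBNA3A halved expression from the β-galactosidase plasmid, we would overstate activation twofold. EBNA3A does regulate transcription, but mainly through recruitment by particular DNA-binding partners, and we have no specific reason to expect a large effect on this control. Such an effect would show as a consistent shift in raw β-galactosidase relative to empty vector.

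So we should expect the value to approximate the true fold activation of this reporter in DG75 cells at this dose, with ordinary transfection scatter and no substantial bias expected in either direction.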